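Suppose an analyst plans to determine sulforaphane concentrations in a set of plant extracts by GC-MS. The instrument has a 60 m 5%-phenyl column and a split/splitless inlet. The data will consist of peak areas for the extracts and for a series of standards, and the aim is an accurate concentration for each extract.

**1. Why is a routine oven ramp a poor starting point, even with a cool inlet and transfer line?**

The column itself is a site of breakdown. Oven heat changes sulforaphane into 3-butenyl isothiocyanate, which emerges as a broad hump ahead of a diminished sulforaphane peak. Elution near 230 °C causes extensive loss, and some breakdown remains at 170 °C.

**2. Would every column lose the same amount?**

That cannot be assumed. The effect is known from standards on one instrument, and losses on other columns or in real extracts remain uncertain. Contamination or active sites may contribute, but eluting at 150 °C works whether they do or not.

**3. Which conditions should the analyst choose?**

The inlet should be at 225 °C with a 20:1 split, and the transfer line at 250–290 °C. Above all, the analyst should ramp from 70 °C at 10 °C/min to 150 °C and hold for 60 minutes, heating further only after sulforaphane has fully eluted.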